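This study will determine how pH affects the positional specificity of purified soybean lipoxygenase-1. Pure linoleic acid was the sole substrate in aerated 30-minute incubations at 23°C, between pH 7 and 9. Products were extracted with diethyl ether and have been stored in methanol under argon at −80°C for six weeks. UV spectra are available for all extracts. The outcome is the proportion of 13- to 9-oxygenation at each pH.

The stored extracts will be analyzed by the standard procedure. Methanol storage is a concern when an incubation can produce a leukotriene A-type epoxide. The 15,16-epoxytriene from α-linolenic acid, for example, apparently survives incubation and extraction, then slowly reacts with methanol to give an equal pair of methoxy-hydroxy artifacts. Forming such an epoxytriene requires a substrate with at least three double bonds. Linoleic acid has two, and its ordinary hydroperoxides and hydroxides keep well in cold methanol. No solvent comparison or adduct correction is therefore needed.

Each extract will be reduced, methylated and separated on silica with 0.7% isopropanol in hexane. The conjugated dienes will be monitored at 234 nm, and the 13- and 9-hydroxy esters will be assigned using authentic standards. Identities will be confirmed by GC/MS of their trimethylsilyl ethers.

The fraction of 13-oxygenation will be calculated as the 13-hydroxide area divided by the combined 13- and 9-hydroxide areas, after subtracting enzyme-free blanks. We will report the mean and standard deviation across independent incubations at each pH.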